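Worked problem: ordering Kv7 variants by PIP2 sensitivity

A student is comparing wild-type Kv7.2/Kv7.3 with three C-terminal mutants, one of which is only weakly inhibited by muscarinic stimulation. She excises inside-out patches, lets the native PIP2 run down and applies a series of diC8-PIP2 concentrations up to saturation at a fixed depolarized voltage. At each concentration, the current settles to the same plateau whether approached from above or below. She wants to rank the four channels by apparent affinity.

Build the ranking from plateau current plotted against applied concentration. These plateaus are independent of the direction of approach, so they represent equilibrium at known lipid concentrations, and the standard concentration-response analysis applies.

More caution is needed when affinity is inferred from the loss of whole-cell current during phosphatase or receptor activation. A mutant can resist both and nevertheless need more PIP2, perhaps because it exchanges lipid slowly. In that setting, the direction must come from basal current density and its rescue by the kinase PIP5K. Here, slow exchange could only delay a plateau, and the student has waited for each one. She can proceed without a kinase experiment.

1. Average the current over the settled portion of each application.
2. Subtract the residual current recorded after rundown, with no added lipid.
3. Fit each patch with I = Imax × C^n / (EC50^n + C^n), where C is the diC8-PIP2 concentration, EC50 is the concentration giving half-maximal current and n is the Hill coefficient.
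4. Divide by each patch's Imax for display. This is appropriate because the reference is the current at saturating lipid, and it removes differences in channel number.
5. Average log EC50 for each construct, treating patches as the replicates. Obtain confidence intervals for the differences, and give constructs equal rank where the data cannot separate them.
6. Order the channels by EC50. The lowest value marks the highest apparent affinity.

The weakly inhibited mutant takes whatever place its curve assigns it, and its muscarinic response is reported as an additional property. As with any functional titration, EC50 reflects both binding and channel opening. The result should therefore be stated as apparent affinity for diC8-PIP2 at the recording voltage.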